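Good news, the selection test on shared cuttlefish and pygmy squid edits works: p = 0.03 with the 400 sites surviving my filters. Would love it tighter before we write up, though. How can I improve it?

Your best route is more independent data, with the current test and filters frozen. Adjusting cutoffs now that you've seen p = 0.03 would make a smaller value hard to trust, so keep this as the primary result and write down any extensions before running them.

I'd work in this order:

1. Count the sites lost at each filter. If coverage is the main loss, add public or new neural RNA-seq and apply the same thresholds. If it is orthology, repair fragmented transcripts, blind to how their sites affect the result. If you excluded edits that restore an ancestral amino acid, include them in a secondary analysis, since they can be adaptive too.

2. Add species. If your test counts substitutions, power depends on the number of changes, which may be small even with 400 sites. Scoring those positions in a bobtail and a loliginid squid adds branch length. Don't require editing in every species, since that shrinks the set and discards the losses you want to count. Whether shared recoding sites resist replacement by G is disputed, so check that your result holds across species sets and rules for calling ancestral editing.

3. Strengthen the neutral comparison. Match controls on editing level, expression and flanking bases. If controls are scarce, expanding them helps up to about four or five per site.

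4. Use editing level as a continuous predictor in one planned secondary test. Benefit predicts a stronger signal at highly edited sites, which pooling can hide.

To choose among these quickly, bootstrap by gene a few thousand times and see whether the candidates or controls contribute more uncertainty. Noisy candidates call for the first two steps, and noisy controls for the third. Doubling the independent data in both narrows the interval by about 30%, though p may not fall as hoped because marginal results often overestimate the effect.

Before writing, also drop each gene in turn, since one heavily edited channel can carry a result. If the effect holds and more data would take months, write up now with the effect size, its 95% interval and all the filter settings you tried. A stable estimate will persuade reviewers more than a slightly smaller p.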